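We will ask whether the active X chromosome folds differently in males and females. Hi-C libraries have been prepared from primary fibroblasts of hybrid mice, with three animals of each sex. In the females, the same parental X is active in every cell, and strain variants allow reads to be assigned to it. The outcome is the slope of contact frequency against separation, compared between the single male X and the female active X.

Phased reads can misrepresent a single chromosome when homologs pair somatically, as in flies, because losing the partner apparently makes the fibre more flexible and flattens its decay. These cells come from mice, whose homologs normally lie apart, so both chromosomes already fold alone and no pairing simulation is needed. We will use the phased cis reads directly, apply the same variant filter to males, equalize coverage and balance each map. We will then fit log P = a + b log s over a shared linear range and compare slopes, treating animals as replicates.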